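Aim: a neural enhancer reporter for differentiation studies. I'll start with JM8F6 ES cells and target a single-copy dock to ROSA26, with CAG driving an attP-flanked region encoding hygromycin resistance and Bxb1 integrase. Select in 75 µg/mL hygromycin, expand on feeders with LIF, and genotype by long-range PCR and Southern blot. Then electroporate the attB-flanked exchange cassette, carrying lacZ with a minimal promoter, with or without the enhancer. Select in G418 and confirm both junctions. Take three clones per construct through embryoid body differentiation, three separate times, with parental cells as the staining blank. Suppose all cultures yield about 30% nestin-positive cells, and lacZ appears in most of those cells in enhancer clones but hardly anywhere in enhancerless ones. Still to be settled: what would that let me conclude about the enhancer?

I could conclude that the enhancer is sufficient to activate a minimal promoter in most nestin-positive, neural progenitor-like cells derived from ES cells, when present as a single copy at ROSA26.

The two constructs occupy the same verified site and differ only in the enhancer, so copy number and position cannot explain the contrast. The nearly blank enhancerless clones show that the minimal promoter and surrounding locus, including the dock's CAG, produce little lacZ by themselves. Both groups yield about 30% nestin-positive cells, so the controls have just as many cells in which expression could have appeared. Agreement across three clones and three differentiations makes a clonal accident unlikely.

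Could continuous Bxb1 expression before exchange have damaged the cells? To change this conclusion, damage would have to prevent neural differentiation or switch on lacZ specifically in the enhancer clones. Bxb1 is highly selective for its att sites, its gene is removed by the exchange, and both sets of clones share the same history of exposure. They also differentiate to the same extent as the parental cells. It is therefore not a credible explanation for the pattern, and this experiment does not depend on germline competence.

The clones are suitable as reporters of this enhancer's activity during neural differentiation in culture. I'll report the percentage of nestin-positive and nestin-negative cells expressing lacZ for each clone, which will describe how closely activity follows the marker.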